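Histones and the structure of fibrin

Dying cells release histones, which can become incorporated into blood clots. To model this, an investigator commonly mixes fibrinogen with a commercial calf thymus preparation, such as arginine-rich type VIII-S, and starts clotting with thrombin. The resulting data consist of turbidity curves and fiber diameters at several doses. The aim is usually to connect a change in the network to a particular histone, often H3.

Such data arise from the combined action of several proteins. Core histones separate poorly during bulk fractionation, and both H3 and H4 are rich in arginine. Type VIII-S should thus be expected to consist chiefly of H4 and H2 variants, with a small share of H3. Reading it as H3 exaggerates the H3 dose and credits one protein with the work of others.

Questions about H3 require recombinant or individually purified protein. When the fraction is used, it is dosed by mass and reported, with its lot number, as mixed core histones. Doses up to 100 mg/L give measurable effects on fibrin.

Because the compositional evidence comes from only one laboratory, each lot needs its own analysis. Perform tryptic LC-MS/MS, summing variants by family and counting shared peptides once. Then confirm against purified standards on a 15% SDS gel or quantitative immunoblot, as short H3 peptides can be undercounted. The clot itself cannot identify the preparation, since fibers may thicken or thin and the rise in turbidity varies.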